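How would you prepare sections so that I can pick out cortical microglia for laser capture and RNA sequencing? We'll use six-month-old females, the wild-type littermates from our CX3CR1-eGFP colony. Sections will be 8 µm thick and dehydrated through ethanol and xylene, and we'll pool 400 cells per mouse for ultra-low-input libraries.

Scarce RNA is the usual concern, but 400 cells suit those libraries.

Whenever cells must be recognised after rough processing, I ask whether an existing signal will last before adding a stain. Signals often do, just as some drugs stay in pigmented rat eyes through brief formalin treatment. In reporter mice, sucrose perfusion and overnight immersion keep bright eGFP visible through dehydration, sparing RNA the damage of fixation and permitting integrity numbers above 8.

That requires a signal to begin with, and your wild-type animals make no eGFP. Use ordinary rapid immunolabelling. Freeze the brains fresh, briefly fix sections in cold acetone or ethanol, stain for a microglial marker such as CD11b under RNase-free conditions, then dehydrate and capture.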